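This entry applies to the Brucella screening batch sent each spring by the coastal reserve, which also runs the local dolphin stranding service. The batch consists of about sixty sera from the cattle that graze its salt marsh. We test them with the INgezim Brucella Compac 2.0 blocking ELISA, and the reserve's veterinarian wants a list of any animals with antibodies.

The usual approach is to follow the kit insert, which falls short when the serum comes from dolphins. Their serum gives false positives at the livestock dilutions of 1:5 and 1:10, so it is provisionally run at 1:20 and checked against reference sera. This batch comes from cattle, for which the kit was designed, so the insert applies unchanged.

1. Match the tubes to the submission form, so that each result is assigned to the right animal.
2. Dilute the sera as the insert directs for cattle. No new titration is needed, and borrowing the dolphin dilution could hide weak positives.
3. Include the kit controls and check their acceptance limits, because a failed control invalidates the plate.
4. Work out percent inhibition as 100 × (1 − sample optical density / negative control optical density). Antibody in the sample reduces the colour, so paler wells give higher values.
5. Apply the manufacturer's cut-off, since it was established for this species at this dilution.
6. Send the veterinarian the list and refer reactors for routine confirmation, because a screening result alone does not prove infection.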